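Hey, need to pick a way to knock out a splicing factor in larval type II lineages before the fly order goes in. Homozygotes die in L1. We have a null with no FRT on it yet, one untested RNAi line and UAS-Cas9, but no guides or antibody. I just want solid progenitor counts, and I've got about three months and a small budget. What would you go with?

I'd go with lineage-specific CRISPR, since you already have UAS-Cas9, and run the RNAi while you wait for guides. Check Bloomington and VDRC for an existing guide line first. Otherwise, clone two guides against early, shared coding exons into pCFD6 and have it injected at attP40 or attP2. Allow about two months for usable flies.

Order wor-GAL4, ase-GAL80 as your type II driver, plus UAS-mCD8::GFP, UAS-Dicer-2 if the RNAi is a long hairpin, and a control guide line. Combine the driver, reporter and Cas9 in the meantime. Run CRISPR at 25°C and RNAi at 29°C, and keep Cas9 in the CRISPR controls because it can be toxic by itself.

Stain 10 to 15 stage-matched late third instar brains per genotype for Dpn and Ase. Expect eight Dpn-positive, Ase-negative type II neuroblasts per control lobe, and count the double-positive mature INPs per lineage, blind. Editing is mosaic, and without an antibody you can't easily confirm protein loss, so agreement with the RNAi is your best evidence. A negative result won't mean much.

MARCM is better if you need a defined null genotype, and I'd choose it if no guide line exists and injection is too expensive. Recombining on an FRT and verifying it takes six to eight weeks, though, and type II clones are scarce, leaving little time for repeats. Add the matching FRT and MARCM stocks to this order and start that cross as a backup, unless the gene lies very close to the FRT. Central brain neuroblasts can also silence tub-GAL80, giving labeled lineages that are still heterozygous and would dilute your effect. With no antibody, order a GAL4-independent marker such as ubi-RFP to recombine onto the GAL80 arm, distal to the FRT, and score only clones that lose it. At minimum, count type II clones in unshocked siblings to gauge that background.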